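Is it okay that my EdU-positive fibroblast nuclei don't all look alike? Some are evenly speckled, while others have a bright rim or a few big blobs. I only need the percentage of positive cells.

Yes, that's normal, and all of those nuclei count as positive. You're seeing cells at different stages of S phase, because different parts of the genome replicate at different times. Fine, even speckles mark early S, when open chromatin is copied. A bright rim, often with rings around the nucleoli, marks mid S. A few large blobs mark late S, when compact heterochromatin is copied. An unsynchronized culture should show all three after a short pulse.

For your percentage, outline the nuclei using DAPI or Hoechst, measure the mean EdU intensity within each outline, and divide the number above threshold by the total. Using the DNA stain for outlines prevents software from counting one blobby nucleus as several cells.

Set the threshold using cells that received no EdU but went through the click reaction, or use the clearly negative nuclei if you don't have that control. Then check by eye that nuclei with only a few blobs pass, since their average intensity can be low. If they're being missed, score on the brightest few percent of pixels in each nucleus instead, and reset the threshold on your negatives.

Keep the pulse length, exposure and scoring rule the same across samples, and choose fields in the DNA channel so bright cells don't steer you. Around 300 to 500 nuclei per sample, spread over several fields, is usually plenty.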